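When you score enzyme variants by knockout and rescue, empty vector and a catalytically dead rescue can give different zeros. In bulk CRISPR-edited human K562 cells, an EZH2 knockout given empty vector keeps more H3K27me3 by CUT&Tag than one rescued with catalytically dead EZH2 Y731F. If your variants share the dead rescue's background, the usual empty-vector zero then subtracts too much, so weak variants can look inactive and inactive ones score below zero.

One possible explanation is compensation by the paralog EZH1. In these cells, EZH1 protein rises after EZH2 knockout and is lower with either active or inactive EZH2 rescue. Another explanation is that the bulk knockout retains some working EZH2, which the dead protein suppresses by competing for partners or chromatin. That would need no paralog, so measure both baselines whether or not your enzyme has one. The dead rescue is a useful matched control under either explanation.

1. Run dead-rescue and empty-vector arms beside the wild-type and variant rescues, changing only the insert. For 30,000 Cas9-expressing K562 cells, a working recipe is 200 µl guide virus plus 200 µl rescue or empty-vector virus in 700 µl with 8 µg/ml polybrene, then 10 µg/ml puromycin on day 2, sorting for matched expression on day 7 and harvest on day 14.
2. From the normalized H3K27me3 signal S, calculate activity (%) = 100 × (S_variant − S_dead)/(S_WT − S_dead) for variants that express and assemble normally.
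3. Put empty vector on the same scale to learn how large your gap is. If it sits above zero, the choice of baseline affects your scores.
4. If you need the cause, deplete EZH1 in both baseline arms and confirm its loss. A gap that closes points to EZH1, while one that remains points to leftover EZH2 or another effect of the dead protein.

The gap holds for H3K27me3 CUT&Tag in bulk K562 cells at day 14 with Y731F. Don't assume that it carries over to other readouts, cell types, clonal knockouts, time points, dead alleles or enzymes.

A verified unrescued knockout is still the right arm for asking what happens when cells lose EZH2 protein, since any compensation is part of the answer. In K562, it also works for a coarse normal-or-defective call by RNA-seq, where it groups with the dead rescue. If you only ask whether a variant matches wild type, the zero does not matter.

For quantitative scores, run both baselines. If they match, use either. If empty vector is higher, set 0% with the dead rescue and report empty vector beside it.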